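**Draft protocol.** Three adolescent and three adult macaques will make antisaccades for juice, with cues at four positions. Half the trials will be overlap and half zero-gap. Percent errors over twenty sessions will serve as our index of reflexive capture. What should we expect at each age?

**Comments.** This index uses an overall average to measure a brief event. Such averages mostly describe whichever period supplies the observations, and can nearly miss the event itself.

In macaque gap tasks, capture is strongest about 100 ms after the cue, yet roughly 95% of your saccades will probably start beyond 150 ms. Expect capture to look weak at both ages. Adults may score better, but the percentage combines capture, lapses and response timing, so it cannot say why.

You need accuracy as a function of cue-to-saccade time. Not every lab finds the same pattern, so test for it in each monkey.

1. Allow movement from fixation offset, and intermix cue delays of 100 ms and occasionally 200 ms.
2. Collect several thousand trials each, including fast guesses, with dense coverage of 70–170 ms.
3. Check for a below-chance dip, and compare when accuracy recovers to 75%.
4. Read lapses only from where each age's curve levels off.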